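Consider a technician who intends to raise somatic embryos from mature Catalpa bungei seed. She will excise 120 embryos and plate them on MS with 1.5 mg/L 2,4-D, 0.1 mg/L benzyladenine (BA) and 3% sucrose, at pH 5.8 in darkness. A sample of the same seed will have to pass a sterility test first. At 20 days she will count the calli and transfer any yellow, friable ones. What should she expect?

Contamination, the commonest fear with seed explants, is addressed by the sterility test. Less obviously, both her medium and her picture of good callus are inherited from work on other plants. An inherited method may produce an encouraging early response without leading to the final product, and a simple count of responses conceals the difference.

What happens in this species has to be known from experience, since no mechanism has been established. Up to about half her explants may form callus, but she should expect it to be brown, with no yellow or green tissue to select. If transferred, it will become necrotic. Her 20-day count would therefore overstate her prospects. This forecast rests on one genotype, and does not extend to immature embryos or to 2,4-D combined with more cytokinin.

She should replace the medium with MS containing 1.5 mg/L BA and 0.2 mg/L naphthaleneacetic acid (NAA), and expect green callus on a little over half the explants. Using 2.0 mg/L BA gives about as much, with more browning. Green, compact callus is the tissue to save, although it is not yet embryogenic. It next needs light and DKW medium with 2.0 mg/L BA, 1.0 mg/L zeatin and 0.1 mg/L NAA. The yellow-green callus that develops must then return to MS, with 1.5 mg/L BA, 0.2 mg/L zeatin and 0.1 mg/L NAA, where a minority becomes embryogenic.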